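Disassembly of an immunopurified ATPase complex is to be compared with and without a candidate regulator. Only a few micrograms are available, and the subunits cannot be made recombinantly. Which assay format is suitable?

I'd use an on-bead release assay, read by quantitative western blot. Immobilise the complex through one subunit and follow another into the supernatant. At 20 to 50 ng per sample, a few micrograms covers dozens of measurements.

1. Capture the complex on magnetic beads, ideally through a tag or with crosslinked antibody, and wash briefly. Split one batch across all conditions so that the starting material matches.
2. Use 20 µL reactions in roughly 25 mM HEPES pH 7.5, 100 to 150 mM potassium acetate, 5 mM magnesium chloride and 0.02% nonionic detergent. Low-binding tubes and 0.1 mg/mL BSA limit losses of released protein.
3. Compare buffer, ATP alone, regulator alone and both together. Start with 1 to 2 mM ATP and 0.1 to 1 µM regulator, preincubated for five minutes. Include ATPγS or AMP-PNP to test the need for hydrolysis, and an inactive regulator or mock preparation.
4. Start with ATP at 25 to 30 °C and separate the beads at about 0, 0.5, 2, 5, 15 and 30 minutes.
5. Blot both fractions with fluorescent detection and an input dilution series. Probe for the anchored subunit too, since its appearance in the supernatant suggests that whole complex is leaching. Compare release rates across three independent preparations.

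Pilot the ATP-only condition first. If release is nearly complete at the first time point, lower the temperature or ATP concentration, or you won't see any stimulation. If the regulator might act on nucleotide exchange, also try preloading the beads with ADP and magnesium, keeping the ADP:ATP ratio constant across those reactions. Washing can strip bound ADP, letting ATP bypass the step such a regulator would accelerate. Keep capture to an hour or two, because long incubations can lose partners and activity.

Single-molecule pulldown with TIRF imaging is better if you can label subunits fluorescently and need their order of departure. Mass photometry reveals product sizes from tens of nanograms, but needs clean, eluted complex without carrier protein or much excess regulator. If tethering interferes with activity, elute natively, react in solution and blot a native gel or small glycerol gradient.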